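"This strain's regulator cannot bind those genes" is a tempting misreading of a bacterial DNA-binding map. Sites missing at one inducer dose can appear at a higher one. The strain probably keeps less of its regulator in the tight-binding form, so real binding misses the cutoff.

A blank blot from primary T cells can be misread too. The enzyme UltraID marks nearby proteins with biotin, but the short pulse borrowed from cell lines may leave no visible marks, possibly because other enzymes take the biotin. A longer, larger dose reveals them.

Both negatives come from conditions that are sufficient only for better responders.

**Exercise**

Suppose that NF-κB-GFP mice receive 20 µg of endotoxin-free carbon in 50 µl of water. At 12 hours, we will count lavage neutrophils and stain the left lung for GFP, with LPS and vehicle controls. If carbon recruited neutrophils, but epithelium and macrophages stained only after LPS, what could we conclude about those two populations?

**Solution**

LPS stands where the better-binding strain and the cell line stood, showing that a big response is detectable. Carbon may fall under the cutoff, which is probably why inflamed reporter lungs can be entirely unstained. Neither population can be excluded, and doing so would overlook type II cells, which induce chemokines after carbon.

Increasing the input, as in the other cases, would abandon the mild exposure that we care about. Responders should instead be identified by qPCR of purified cells, whatever the reporter shows. Measure Cxcl1, Cxcl5, Tnf, Nfkbia and Nfkbiz in four or more independent preparations at 12 hours, adding 3 and 6 hours for macrophages. Several reproducible increases over vehicle mark a responder. Report "no detectable response" only if targets stay flat throughout yet rise with LPS.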